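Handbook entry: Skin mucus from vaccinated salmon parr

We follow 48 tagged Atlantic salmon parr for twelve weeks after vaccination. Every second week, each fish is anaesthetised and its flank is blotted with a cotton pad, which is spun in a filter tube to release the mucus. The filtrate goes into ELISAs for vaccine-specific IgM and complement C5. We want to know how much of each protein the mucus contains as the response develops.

1. Test absorbents first, because they retain proteins selectively even when used consistently. Cotton can lose both targets, wipes C5, and gauze IgM.
2. Split scraped mucus from about twenty spare fish into 300 µL aliquots, so comparisons share starting concentrations.
3. Spin these through filter tubes holding each material or none, which isolates the absorbent's effect.
4. Assay matched aliquots together and calculate recovery as 100 × absorbent concentration / control concentration.
5. Choose each protein's material for high, consistent recovery. Expect wipes for IgM and gauze for C5, although brands may differ.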